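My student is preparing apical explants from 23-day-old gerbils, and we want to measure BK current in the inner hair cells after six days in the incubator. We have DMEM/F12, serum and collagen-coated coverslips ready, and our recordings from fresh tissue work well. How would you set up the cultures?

Most people would try ordinary medium. Cells stay recordable there for at least eight days, but lose fast BK by about day 5 and regain the immature inward rectifier I_K1, roughly 100 pA by day 8. Millimolar calcium suppresses the resting transducer current that maintains maturity.

Instead, add about 2.2 mM HEDTA and confirm an endolymph-like 40 µM free calcium. This increases that current and helps preserve BK. Evidence is limited, so compare with fresh tissue, measuring near −25 mV, 0.7–1 ms after stepping from −84 mV.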